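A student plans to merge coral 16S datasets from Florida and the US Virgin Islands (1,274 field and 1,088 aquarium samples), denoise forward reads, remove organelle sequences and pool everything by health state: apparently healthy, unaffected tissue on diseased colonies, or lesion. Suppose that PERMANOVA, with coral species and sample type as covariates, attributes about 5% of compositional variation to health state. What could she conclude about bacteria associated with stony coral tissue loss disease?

I picture a bacterium in coral mucus. On the reef, it is flushed by currents and fed by its host. If sampled and preserved promptly, it is counted roughly as it lived. If its coral goes to an aquarium, it endures cutting, a warming transport container, then days or weeks of different water, light and food. Opportunists that divide within hours can replace it, even while the coral looks healthy. Nearly half the samples come from this second world.

Could that matter against 5%? If health states were evenly represented in each setting, captivity would mainly add noise. But transmission experiments and field surveys are unlikely to be so balanced, and tank effects could easily rival the disease effect. Coral species and sample type don't adjust for this, or for differing primers and extraction methods between studies.

I think she could conclude only that composition is modestly associated with health labels in this collection. Some disease signal is likely, but she cannot assign the whole 5% to it, and PERMANOVA identifies no particular bacteria. I would analyse field and aquarium samples separately, fit study first, permute within studies while respecting colony pairing, and test individual taxa. Those consistently enriched in lesions in both settings would be credible disease associates, though possibly secondary colonisers.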